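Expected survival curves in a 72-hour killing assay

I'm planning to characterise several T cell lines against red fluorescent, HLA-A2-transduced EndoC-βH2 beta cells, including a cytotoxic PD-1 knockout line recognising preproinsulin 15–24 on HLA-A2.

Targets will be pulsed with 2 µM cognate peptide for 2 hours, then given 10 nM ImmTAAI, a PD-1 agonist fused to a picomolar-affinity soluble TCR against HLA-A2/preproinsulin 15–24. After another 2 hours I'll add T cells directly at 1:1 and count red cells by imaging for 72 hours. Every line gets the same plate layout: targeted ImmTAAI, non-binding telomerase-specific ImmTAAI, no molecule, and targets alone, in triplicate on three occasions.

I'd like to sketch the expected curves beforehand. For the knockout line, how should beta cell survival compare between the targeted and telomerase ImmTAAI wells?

Your knockout T cells and the targeted ImmTAAI recognise the very same complex, preproinsulin 15–24 on HLA-A2. Deleting PD-1 removes the agonist's signalling route, which might suggest overlapping curves, but the soluble TCR can still cover the antigen that the T cells need to see.

Here, that competition is likely to matter. The ImmTAAI gets a two-hour head start, remains in the well, and is present at roughly 100 or more times its dissociation constant. It should occupy about 99% or more of the complexes at equilibrium and typically stay bound for hours, whereas a natural TCR binds far more weakly, for seconds. Peptide pulsing will not exhaust it: 10 nM in an assumed 100 µl is about 6 × 10¹¹ molecules, against roughly 2 × 10⁹ sites for 20,000 cells with a generous 100,000 each. The telomerase molecule does not bind these complexes, so it cannot control for masking.

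I would therefore expect better beta cell survival with the targeted ImmTAAI, even without PD-1. Sketch targets alone as the top curve, the telomerase and no-molecule curves falling together, and the targeted curve above those two. The size of the gap needs measuring. Cytotoxic T cells can respond to very few free complexes, and pulsing raises the number left uncovered, so protection could range from a modest delay to nearly complete rescue.

Protection in this line would not indicate a failed knockout, and protection in PD-1-positive lines with the same specificity could not all be credited to PD-1. Add the same targeting TCR without a functional agonist domain, at 10 nM, to measure masking directly. It should match the full ImmTAAI in the knockout wells. To isolate agonism, also compare matched PD-1-positive and knockout T cells recognising a different peptide on the same targets.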